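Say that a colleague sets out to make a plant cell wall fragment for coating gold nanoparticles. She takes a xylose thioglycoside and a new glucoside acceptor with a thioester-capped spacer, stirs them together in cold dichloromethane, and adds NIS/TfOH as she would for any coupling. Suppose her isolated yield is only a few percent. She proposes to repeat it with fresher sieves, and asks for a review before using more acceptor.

She should examine the order of addition too. Adding promoter to a premixed thioglycoside and thioester-bearing acceptor can give little product, though her pair is uncharted. She should expose a few milligrams of acceptor alone to her promoter conditions, quench, and check by TLC and mass spectrometry.

If it reacts, the first thing to try is activating the donor alone at −78 °C with AgOTf (three equivalents) and p-toluenesulfenyl chloride (one), adding acceptor only after the donor disappears. If it survives, she should compare both orders in small runs and scale up the winner.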